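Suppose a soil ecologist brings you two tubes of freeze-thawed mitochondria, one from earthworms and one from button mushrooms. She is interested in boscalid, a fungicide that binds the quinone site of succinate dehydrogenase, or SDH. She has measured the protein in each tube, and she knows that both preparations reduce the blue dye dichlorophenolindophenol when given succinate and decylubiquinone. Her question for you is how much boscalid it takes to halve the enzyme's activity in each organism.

Your most important decision is to leave out the decylubiquinone. It competes with boscalid, so her dye assay would make the fungicide look too weak. For simple competition, IC50 = Ki × (1 + [Q]/Km). Worm and mushroom need not share a Km for quinone, so you cannot count on the error cancelling. Let the membrane's own quinone carry the electrons through complex III, and measure succinate:cytochrome c reductase.

Make up 20 mM phosphate at pH 7.5 with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Keep antimycin out, because you need complex III. Now dilute her preparations to similar uninhibited SDH activity. Why not use her protein figures? IC50 depends on the activity present, and equal protein does not guarantee equal activity.

Preincubate with succinate and then with boscalid, from nanomolar up to several hundred micromolar if it dissolves, keeping DMSO constant. Start with 50 µM oxidized cytochrome c and watch the rise at 550 nm. Subtract whatever rate survives 10 mM malonate. Fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the vehicle rate and h is the slope.

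How do you know you haven't inhibited complex III? Titrate again with 20 mM glycerol-3-phosphate replacing succinate. Those electrons skip SDH but use the same native quinone and complex III. A much higher IC50, usually over tenfold higher, points to SDH. Check both organisms. If this route is inhibited, test its dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase, whose added quinol makes its IC50 only a guide. If a control IC50 nears the succinate value, say that both complexes may contribute.

The size of the quinone bias for SDH is uncertain, so look for yourselves. Add 80 µM decylubiquinone to partly inhibited and vehicle cuvettes, and percent inhibition should drop.

Finally, tell her that these IC50s describe the coupled pathway and do not measure toxicity to a living worm. If she needs Ki, or complex III proves defective or more sensitive, she needs a defined quinone titration.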